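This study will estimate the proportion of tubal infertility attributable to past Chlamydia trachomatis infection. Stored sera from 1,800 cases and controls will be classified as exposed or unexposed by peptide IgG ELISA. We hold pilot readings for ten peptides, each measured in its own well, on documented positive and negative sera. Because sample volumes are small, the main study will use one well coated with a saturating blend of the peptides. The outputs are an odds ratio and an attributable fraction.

Both outputs depend on exposure classification, and the pilot sensitivity cannot be assumed for the blend. Blending typically lowers signal below a serum's best individual reading despite excess antigen, probably by preventing two-armed binding. Strong peptides lose little sensitivity, whereas moderate ones can lose twenty points or more. Missed exposures would tend to shrink both estimates.

Before testing participants, we will do the following.

1. We will blend only strong, frequently recognized peptides, in equal shares.
2. We will run the blend and separate wells on the same sera, including weak reactors, with identical detection reagents and each serum's background subtracted. This is necessary even for small blends, whose performance varies between laboratories.
3. We will set the blend's own cutoff from negative sera.
4. We will calculate retention as blended signal divided by best individual signal, separately for weak reactors, and flag sera whose best signal is below cutoff divided by typical retention.
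5. We will admit moderate peptides only for a net gain at matched specificity.

Independent sera will then be tested with the blend, separate wells and the best single peptide. The blend's measured sensitivity and specificity will enter the misclassification correction. If its losses are unacceptable, we will retain separate wells.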